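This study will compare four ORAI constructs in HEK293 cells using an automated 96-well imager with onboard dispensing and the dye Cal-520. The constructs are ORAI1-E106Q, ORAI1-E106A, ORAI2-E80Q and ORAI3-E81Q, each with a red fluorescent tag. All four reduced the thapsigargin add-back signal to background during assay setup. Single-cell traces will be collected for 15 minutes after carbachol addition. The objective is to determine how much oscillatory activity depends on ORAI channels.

The primary comparison will be between each construct and zero-entry wells during carbachol stimulation. Background-level add-back will not qualify a construct as a complete blocker. Influx beneath the dye's detection limit may maintain spiking, so comparing mutants with vector alone could understate ORAI dependence.

1. Every plate will carry vector controls, the four constructs and ORAI triple knockouts in 2 mM Ca2+. Carbachol will be titrated until most vector cells oscillate. Constructs will be compared within a shared window of tag intensity.
2. Every group will be run with and without 5 µM Gd3+ in phosphate-free, HEPES-buffered saline. Knockouts are expected to show no additional inhibition. Mutant activity that exceeds the knockout level and disappears in Gd3+ will be attributed to probable residual entry.
3. Thapsigargin will be dispensed at the end to link each cell's spike count to its maximal entry.
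4. Traces will be labeled oscillating for repeated spikes returning to baseline, plateau for at least 25% of the initial peak held for five minutes, or otherwise nonresponding for at most one spike. We will report all fractions per well, with frequency among oscillators. An unchanged oscillating fraction will not count as no effect, because lost plateaus can become oscillations.
5. Groups that run down will be retested in 1 mM Gd3+, which blocks entry and extrusion together. Restored oscillations will be taken to indicate functional release and reuptake.

ORAI dependence will be estimated from the difference between vector and knockout wells. A construct will be called fully inhibitory only if it matches the knockouts and 5 µM Gd3+ has no further effect. Differences among constructs will not be read as isoform roles, since each mutant can assemble with all three isoforms.

This design infers residual influx without measuring it. Conclusions will apply only to this cell line, agonist and recording length.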